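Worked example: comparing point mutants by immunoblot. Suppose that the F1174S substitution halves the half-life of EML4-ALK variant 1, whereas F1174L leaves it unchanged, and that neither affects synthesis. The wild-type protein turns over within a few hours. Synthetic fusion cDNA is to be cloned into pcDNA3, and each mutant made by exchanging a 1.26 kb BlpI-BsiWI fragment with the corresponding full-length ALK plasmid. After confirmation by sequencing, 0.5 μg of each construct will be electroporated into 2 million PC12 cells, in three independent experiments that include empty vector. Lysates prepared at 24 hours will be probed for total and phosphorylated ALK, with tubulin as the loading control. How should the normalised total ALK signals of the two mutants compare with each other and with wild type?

At steady state, protein abundance is proportional to synthesis rate multiplied by half-life. With turnover taking a few hours, the cells should be near that state by 24 hours, so halving the half-life should halve the signal.

An accidental cloning change could also alter abundance. However, the constructs are confirmed by sequencing, and exchanging a restriction fragment leaves the same promoter and backbone in each without copying them by PCR. A hidden change large enough to matter is very unlikely.

The prediction therefore stands. With wild type set to 1, tubulin-normalised total ALK should be about 1 for F1174L and about 0.5 for F1174S.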